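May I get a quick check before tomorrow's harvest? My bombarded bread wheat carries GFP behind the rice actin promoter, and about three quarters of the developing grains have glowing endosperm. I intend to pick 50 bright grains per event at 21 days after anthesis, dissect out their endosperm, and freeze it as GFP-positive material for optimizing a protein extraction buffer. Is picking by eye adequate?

Select on the tissue in which you need expression, which your plan already does. You will extract the very endosperm you saw glowing, so go ahead.

Trouble arises when people use that glow to choose future seedlings. In bombarded wheat, roughly one bright grain in ten gives a dark seedling, and in certain events all do. Such work needs both tissues compared for each event. Your embryos contribute nothing to the extract, so their expression cannot affect it, and a germination test would add nothing.

Set the microscope using untransformed grain of the same age, so that you can recognize background fluorescence. Take 50 clearly brighter grains per event, remove the embryo and outer layers, and freeze the endosperm promptly. At your positive rate, you will examine about 67 grains on average, so harvest around 80 to be comfortable.

Keep the events separate and process untransformed endosperm as a blank. Compare buffers on equal portions of one well-mixed powder, since individual grains may differ in GFP content.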